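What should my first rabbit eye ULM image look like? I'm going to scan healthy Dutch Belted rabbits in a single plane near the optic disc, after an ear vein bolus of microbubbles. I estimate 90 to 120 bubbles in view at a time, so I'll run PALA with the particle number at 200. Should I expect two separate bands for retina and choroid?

Be prepared for an image with no retinal vessels. In the rabbit eye, PALA capped at 200 detections per frame loses a retinal layer that is present in the data, and being above your estimated count doesn't make the cap safe. Bright clutter may take the slots, or real bubbles elsewhere may outnumber the estimate.

Before moving the probe or changing the bolus, rerun the identical frames with only the cap removed. Log the count in each frame and use the vitreous as your vessel-free reference. If connected retinal vessels now stand out from that background, the cap was hiding them. If they don't, look at filters, plane, sensitivity and actual perfusion.

Expect that second image to be noisy, with too many false localizations to quantify. Getting two clean bands takes a complete eye pipeline, with registration, adaptive clutter filtering, high-pass filtering, vitreous noise subtraction, flow direction splitting, Gaussian localization and tracking. Copy that package whole, and take your measurements from its output.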